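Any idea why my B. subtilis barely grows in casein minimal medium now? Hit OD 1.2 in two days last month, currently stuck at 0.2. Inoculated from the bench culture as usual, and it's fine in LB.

I'd suspect the bench culture first. Ageing or repeated passage can select variants that secrete little protease, and these grow well in LB but cannot digest casein. They also consume what the remaining producers release, so enough of them can stall the whole culture. Restart from frozen stock.

1. To check for lost protease activity, streak the bench culture and frozen stock to single colonies on skim milk agar. Many smaller or missing halos after a day or two at 37°C support this, even if some look normal. Mixtures don't always stall, so to confirm, mix a halo-free isolate with the stock at several ratios in casein medium and follow growth to its plateau. If you have no stock, pick a colony with a strong halo, verify it and freeze it.
2. The inoculum may be too stale or small to get digestion started. Use washed, exponentially growing cells at OD 0.05. If they still lag, 0.01 to 0.02% casamino acids should prime them.
3. The medium may have changed, especially if it is a new batch. Remake it with fully dissolved casein, a pH near 7 and fresh trace metals. Include tryptophan at 50 mg/L if yours is a trpC2 strain such as 168.

To separate these in one go, grow fresh precultures from both sources in current and newly made medium. If only the frozen stock grows, the bench culture has changed. If only the new medium works, blame the batch, and if everything grows, it was the stale inoculum. If nothing does, replace casein with casamino acids to distinguish a digestion problem from a faulty base medium.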